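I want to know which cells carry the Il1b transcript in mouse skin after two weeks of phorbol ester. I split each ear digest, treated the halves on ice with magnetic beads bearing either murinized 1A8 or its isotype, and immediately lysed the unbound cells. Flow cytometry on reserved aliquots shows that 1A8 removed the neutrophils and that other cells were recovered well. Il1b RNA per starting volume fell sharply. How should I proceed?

Your data come from subtracting cells from a suspension whose contents were fixed at harvest. In living mice, repeated murinized 1A8 can raise blood and skin monocytes, which calls for confirmation with a regimen that leaves them unchanged. Here the antibody first met the cells in a cold tube, with no marrow or circulation to supply more.

Your purity and recovery checks are therefore sufficient. Compare the paired halves across mice, keep normalizing to starting volume, and read the drop as the approximate share of recovered transcript carried by neutrophils.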